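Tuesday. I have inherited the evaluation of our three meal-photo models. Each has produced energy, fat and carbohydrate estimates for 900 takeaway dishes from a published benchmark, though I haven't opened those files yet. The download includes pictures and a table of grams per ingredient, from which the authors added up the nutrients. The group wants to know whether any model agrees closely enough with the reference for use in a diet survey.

Ordinarily I would score straight against the published totals, but that charges the models for the dataset's recording mistakes. If k of n labels are too high by a large E, mean absolute error gains about kE/n, while residual SD grows from s to about sqrt(s² + kE²/n). A single 15,000 kcal excess here would take an SD of 100 kcal to about 510. We could reject a usable model over one entry.

So the labels come first. I'll list quartiles, SDs and extremes by target and split, and ask whether such servings could exist. I also need to check ingredient portions and sums, because a curry with a believable total mass might still list kilograms of ghee.

Each suspect gets a look at its picture. I'll amend a weight only where independent evidence supports it, then rebuild mass and nutrients. True family portions stay, unrecoverable records leave the corrected copy, and every decision gets logged.

My report will give mean(|d|) and mean(d) ± 1.96 × SD(d), where d is estimate minus reference, under both original and corrected labels, with the numbers amended and dropped. If the audit finds nothing, one evaluation will do.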